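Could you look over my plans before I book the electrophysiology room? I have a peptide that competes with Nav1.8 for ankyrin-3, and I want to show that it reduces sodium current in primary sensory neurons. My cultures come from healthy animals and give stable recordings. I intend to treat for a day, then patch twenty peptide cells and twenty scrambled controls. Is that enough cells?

Twenty may be enough, but as planned you would probably see nothing at any practical sample size. Breaking this interaction lowers conductance in sensitized or injured neurons, and yours are at rest.

Keep your day of pretreatment. Then, as the last thing before recording, warm each coverslip at 37°C for 30 minutes with 250 µM 8-Br-cAMP. Do this for both treatments, one coverslip at a time, and allow each the same brief period on the microscope. Add small unstimulated groups. If the peptide lowers current there, look for toxicity or direct block.

This approach rests on little evidence, so pilot the stimulation with scramble. Total sodium conductance should roughly double, and that is easier to spot than the modest rise in the tetrodotoxin-resistant component. Until you see sensitization, do not trust a null result.

For numbers, use 16 × (SD/difference)² per group, which gives about 80% power for a single comparison. Compare the two stimulated groups, adjusting for culture. A reduction of around a third is plausible, but accept any that the confidence interval supports.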